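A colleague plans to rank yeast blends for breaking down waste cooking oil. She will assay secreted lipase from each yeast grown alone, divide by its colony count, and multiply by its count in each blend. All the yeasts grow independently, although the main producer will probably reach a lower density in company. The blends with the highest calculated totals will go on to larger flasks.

The ranking depends on lipase activity being proportional to cell number, and that needs checking first. For amylase in Bacillus and Paenibacillus consortia, activity mostly levels off as counts rise, and this calculation has several times the error of simply adding monoculture rates. Yeast lipase need not follow suit, but if it does, she could discard good blends merely for containing fewer producer cells.

She should grow the main producer alone in triplicate to three densities: its usual monoculture density, its density in a blend, and one in between. Oil concentration and harvest time must stay fixed. She can then divide activity by count at each density.

If the three figures are roughly equal, her calculation is justified for that yeast. If they differ, she should add the members' monoculture activities without weighting and compare those totals with direct assays of a few blends.

I recommend running these nine cultures first and holding the larger flasks until they show which calculation to use.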